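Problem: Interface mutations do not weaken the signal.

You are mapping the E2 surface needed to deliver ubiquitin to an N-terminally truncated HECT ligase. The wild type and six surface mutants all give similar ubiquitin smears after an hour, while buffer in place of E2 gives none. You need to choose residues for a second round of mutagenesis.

Possible cause: The smear may need the E2 present without needing it to deliver anything. Evidence for this behavior is sparse, but a buffer control cannot exclude it.

Action: Postpone the new surface mutants. Verify wild-type thioester formation without ligase, comparing nonreduced and reduced samples. Next, assay a folded, unchargeable active-site Cys-to-Ala mutant at matched concentration. If it smears too, your readout cannot map transfer. Shorten the incubation, lower concentrations or try full-length ligase, and resume mapping once the signal depends on the cysteine.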